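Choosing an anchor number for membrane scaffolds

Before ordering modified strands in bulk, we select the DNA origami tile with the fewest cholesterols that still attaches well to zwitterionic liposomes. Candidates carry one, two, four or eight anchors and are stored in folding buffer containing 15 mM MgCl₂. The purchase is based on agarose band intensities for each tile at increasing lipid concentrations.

1. Exchange every candidate, plus a tile without anchors, into 50 mM HEPES, 500 mM NaCl, pH 7.6. Magnesium can stick DNA to lipids and make too few anchors look sufficient. Use five 400 µL washes on a prerinsed 100 kDa filter (1,500 × g, about two minutes each), since dilution can leave millimolar magnesium.
2. Image the tiles, because concentrated sodium may not preserve every design.
3. Make liposomes in the exchange buffer to avoid reintroducing magnesium.
4. Incubate 2–5 nM tile with 0–500 µM lipid, initially for an hour, so that weak and strong binders separate.
5. Use magnesium-free 0.5× TAE for both the 1.5% gel and the tank, running at 65 V for 90 minutes in ice water. Otherwise, magnesium could restore adsorption as sodium leaves the wells.
6. Rank candidates by bound fraction, 1 − I/I₀, where I and I₀ are free-band intensities with and without lipid.
7. Order only if anchored tiles shift progressively and the unanchored tile stays unshifted at 500 µM. This check matters because other groups have had mixed outcomes.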